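Can a protein complex lose an important piece and still seem whole? After being tagged, partly digested and spun through a density gradient, a membrane complex can travel its usual distance while a heavily tagged fragment stays near the top, possibly loosened by detergent. Collecting only the main band misses it. The behaviour of the majority says little about a small, distinctive part.

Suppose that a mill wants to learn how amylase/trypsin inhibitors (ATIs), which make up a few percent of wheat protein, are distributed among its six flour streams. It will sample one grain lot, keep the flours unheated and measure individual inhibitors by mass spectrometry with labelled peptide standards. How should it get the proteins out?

Any answer involves keeping one fraction to speak for everything. If that fraction is chosen for its overall yield, minorities with different properties may be shortchanged. Gluten is the big complex here, and the salt-soluble ATIs are the fragment that may not follow. A stream could look low in inhibitors merely because its particular ones were missed.

That can happen with hot propanol, Tris and DTT followed by acetone precipitation. Despite capturing almost all the protein, it can trail gentle bicarbonate for the inhibitors 0.19, 0.53 and WASI, and peptide standards won't correct the deficit.

Start instead with two 30-minute, room-temperature extractions of 50 mg flour, each in 0.5 mL of 50 mM ammonium bicarbonate. Pool and vacuum-dry them before digestion. The advantage isn't seen consistently across laboratories, and searching discarded fractions alone won't settle it, because digestion may also contribute. So put contrasting streams through both complete workflows in replicate, and compare every inhibitor.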